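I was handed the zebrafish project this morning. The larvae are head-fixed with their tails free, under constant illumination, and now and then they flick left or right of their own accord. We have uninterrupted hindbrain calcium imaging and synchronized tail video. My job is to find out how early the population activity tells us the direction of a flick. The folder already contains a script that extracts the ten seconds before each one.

That script knows something an observer watching live would not, namely that a flick is coming. Suppose the hindbrain often drifts into a leftward state but only occasionally releases a movement. Every left clip would end in that state and, since activity and calcium change slowly, resemble it well beforehand. I would get a long accuracy ramp that measured persistence. Shuffling labels would merely confirm that the clips differ.

So above all I need the quiet stretches back. I will step through each waiting period at fixed intervals, taking only frames already acquired. Each window gets the next flick's direction, plus a label of left, right or nothing for each of several horizons. Most short-horizon labels will be nothing, and I must leave that imbalance in the test set. Sorting by time until the flick would undo the whole exercise.

For a score I want the information between activity S and outcome R, the entropy difference H(R) − H(R|S). I can estimate it on held-out blocks as log loss without imaging minus log loss with it, once for direction and once for timing.

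Next I need the signal's memory. I will cluster activity into states, fit transition probabilities at step Δt, and take the eigenvalue λ with the second-largest magnitude. That gives the relaxation time τ = −Δt/ln|λ|. Held-out likelihood will set the history length, and I will vary the cluster count to see whether τ stays put.

Then I can simulate a fish with those dynamics, whose directional states produce flicks only when an independent random gate opens, tuned to the real flick rate. If the old analysis gives matching ramps for real and simulated fish, its onset cannot date a decision.

I will report only horizons where forward prediction works, as it might if pauses last around τ. These steps come from simple models and are unvalidated on recordings, so I want ample data and a check of agreement across larvae.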